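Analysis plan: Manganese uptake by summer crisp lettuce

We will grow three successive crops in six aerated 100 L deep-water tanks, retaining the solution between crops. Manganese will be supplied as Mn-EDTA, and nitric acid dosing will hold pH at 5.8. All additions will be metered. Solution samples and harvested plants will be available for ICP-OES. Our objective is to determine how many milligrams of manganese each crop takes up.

The primary estimate will come from harvested tissue. Solution depletion is unsuitable because manganese can leave the solution without appearing in the crop. That fraction is negligible in some systems and exceeds half in others, even when manganese is chelated and other nutrients balance.

1. At each harvest, we will separate young leaves, mature leaves with stems, and roots. Each fraction will be dried to constant mass, weighed and analyzed. Mature leaves can carry two to six times the concentration of young leaves, so neither will stand in for the other.
2. Uptake per tank will equal the sum of dry mass (kg) × concentration (mg/kg), less the content of the transplants, estimated from spare seedlings.
3. Total input will comprise the solution present at planting, all refills and the dosed acid, using analyzed concentrations. Solution carried forward will count as the next crop's starting input.
4. Recovery will equal (uptake + final concentration × final volume) / total input. We will calculate it for manganese, potassium, magnesium and calcium in every tank and crop.
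5. Low manganese recovery alongside 90 to 110% for the others will be treated as a suspected manganese-specific loss. A shared deviation will prompt checks of volumes and drying. A single element above 110% will prompt a check for excess in the fresh solution.
6. Missing manganese will be reported as unaccounted for and will not be assigned to roots. Its fate is not established, so we will analyze an acid rinse of tank surfaces after the last crop as an exploratory measurement.
7. Where tissue samples are lost, depletion will be listed separately as an upper bound, without any correction factor.

We will report the mean and standard deviation for each crop, with tanks as the independent units. Conclusions will be limited to this system, crop and pH.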